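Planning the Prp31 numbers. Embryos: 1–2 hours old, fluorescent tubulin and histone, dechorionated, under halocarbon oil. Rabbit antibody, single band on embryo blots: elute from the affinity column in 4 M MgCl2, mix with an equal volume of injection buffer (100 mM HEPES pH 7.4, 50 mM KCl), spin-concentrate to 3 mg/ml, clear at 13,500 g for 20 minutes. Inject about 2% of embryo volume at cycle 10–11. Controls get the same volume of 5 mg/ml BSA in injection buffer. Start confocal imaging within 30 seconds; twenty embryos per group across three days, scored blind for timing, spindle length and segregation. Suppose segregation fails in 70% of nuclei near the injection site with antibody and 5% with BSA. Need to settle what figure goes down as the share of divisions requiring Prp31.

Your readout responds to anything that disrupts mitosis near the needle, so consider what accompanies the antibody. Mixing the eluate equally with buffer leaves 2 M MgCl2. Spin concentration retains antibody while salt passes through at essentially unchanged concentration, and the clearing spin removes only aggregates. You would therefore inject about 2 M MgCl2.

At 2% of embryo volume, that adds roughly 40 mM magnesium after complete mixing, and far more locally at first. Free intracellular magnesium is normally around 1 mM. That excess, with its osmotic shock, is ample to disturb chromatin and microtubules. Even an irrelevant antibody prepared this way could give your 70%, strongest near the injection site. BSA in clean buffer controls only for puncture, volume and protein load, while the single band says nothing about salt.

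No figure should go down as the share requiring Prp31, including the 65-point difference. Dialyse or desalt the antibody thoroughly into injection buffer, then repeat alongside identically processed nonimmune IgG and the final filtrate. Injecting the current preparation's filtrate would test the salt effect directly. Any remaining excess, ideally abolished by recombinant Prp31, can be reported as segregation failure after Prp31 inhibition, bearing in mind that inhibition may be incomplete.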